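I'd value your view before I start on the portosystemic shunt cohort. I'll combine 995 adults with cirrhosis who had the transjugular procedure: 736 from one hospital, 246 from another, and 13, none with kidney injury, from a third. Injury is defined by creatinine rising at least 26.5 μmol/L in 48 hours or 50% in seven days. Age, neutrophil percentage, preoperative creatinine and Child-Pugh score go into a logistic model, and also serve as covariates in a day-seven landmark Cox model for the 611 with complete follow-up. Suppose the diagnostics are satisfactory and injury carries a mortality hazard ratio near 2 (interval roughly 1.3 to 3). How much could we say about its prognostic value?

I'll follow the patients from their hospitals to the final hazard ratio. The first thing I notice is the centre with no kidney injury. Could it be missing cases and distorting the pooled result? If the true incidence were roughly 5 to 10%, I would expect about one case among 13 patients, and would see none about a quarter to half of the time. These patients are also only 1.3% of the cohort, so even a missed case or two would barely move either model. A separate logistic coefficient for that hospital would be unstable, but none is planned.

Next, injury has to become a recorded creatinine rise. Low muscle mass and early discharge can hide episodes, leaving some injured patients in the comparison group, which would usually dilute the association. The seven-day definition fits the landmark, so injury status is settled before the survival clock starts. Earlier deaths are left behind, which limits whom the result describes without invalidating it.

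The largest departure is from 995 patients to 611, a loss of 39%. To manufacture a doubling, inclusion would have to depend jointly on injury and outcome, for example by retaining injured survivors only about half as often as uninjured survivors while capturing deaths equally. Loss related simply to hospital or the adjusted covariates would not generally do that, and nothing described suggests such a lopsided pattern. I would report injury rates and baseline characteristics for those excluded, and censor patients with partial follow-up at last contact where possible.

I would say that, among followed patients alive at day seven, kidney injury is a prognostic marker associated with about twice the mortality hazard, plausibly 1.3 to 3 times, beyond age, neutrophil percentage, preoperative creatinine and Child-Pugh score. Pooling the third hospital is reasonable. The result would not establish causation or how accurately individual outcomes can be predicted.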